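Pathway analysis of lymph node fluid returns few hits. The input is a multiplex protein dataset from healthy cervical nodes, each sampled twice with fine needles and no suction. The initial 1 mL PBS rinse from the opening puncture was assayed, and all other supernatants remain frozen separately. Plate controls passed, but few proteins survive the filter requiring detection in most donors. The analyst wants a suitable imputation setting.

Revisit the tube choice before imputing. First passes can recover little protein, and roughly hundredfold dilution then pushes many targets below detection. Imputation cannot restore those measurements.

Run the stored first flush of each second pass, regardless of redness. Alongside it, run matched finger-prick blood, loaded into an identical needle, flushed with 1 mL of PBS, and processed the same way. Using one detection rule, rebuild the pathway input from proteins found in aspirates but undetected in blood. This remedy is not firmly established, so confirm that detection and between-donor correlation improve.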